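Even at −80°C, apolipoprotein F slowly lets go of the low-density lipoprotein particles that carry it in plasma. After many months, an assay of those particles understates their original load, so patient groups must be matched for storage time.

Neutrophils in chilled cattle blood change much sooner. These white cells start to die within hours and respond less strongly, so a treatment group processed last can look impaired merely because it queued longer.

In each case, unequal loss before measurement can distort a comparison.

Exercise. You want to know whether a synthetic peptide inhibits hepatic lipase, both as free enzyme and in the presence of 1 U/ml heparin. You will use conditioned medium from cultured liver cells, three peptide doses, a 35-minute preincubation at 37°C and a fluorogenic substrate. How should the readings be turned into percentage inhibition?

Solution. An interval separates mixing from measuring, and the mixtures differ in more than the test substance. Anything that decays during that interval will be undercounted, most severely where it decays fastest. Active lipase corresponds to the bound protein and the living cells, and preincubation to their storage. Here, however, matching the delay may not suffice, because an additive could change the rate.

A related enzyme gives grounds for suspicion. At 37°C, 1 U/ml heparin shortens soluble endothelial lipase's half-life from about 25 to 15 minutes, even while shielding it from the inhibitor ANGPTL3. The reason is unknown, and heparin stabilises lipoprotein lipase, so the direction for hepatic lipase must be measured. Faster decay would flatter the peptide, and slower decay would conceal its effect.

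First follow peptide-free enzyme with and without heparin at 0, 5, 10, 20, 35 and 60 minutes. A widening gap would indicate altered stability. Then include both peptide-free baselines on every plate, and calculate 100 × [1 − (activity with peptide / activity without)], always pairing wells with identical heparin concentrations and incubation times.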